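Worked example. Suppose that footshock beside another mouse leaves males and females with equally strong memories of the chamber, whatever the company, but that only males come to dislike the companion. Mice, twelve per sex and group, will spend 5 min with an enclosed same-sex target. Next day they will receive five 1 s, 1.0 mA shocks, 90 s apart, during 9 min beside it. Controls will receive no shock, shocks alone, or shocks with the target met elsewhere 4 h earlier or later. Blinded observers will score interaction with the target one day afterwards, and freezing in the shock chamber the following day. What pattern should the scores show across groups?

Let's follow one mouse through. On the first day it spends five uneventful minutes with a stranger. Next day it meets that animal again and receives five shocks over nine minutes, with both the chamber and the companion available as predictors. By our supposition, a male leaves remembering the chamber and disliking the companion, while a female leaves with only the chamber memory.

Now we take an unpaired mouse. If it meets the target four hours after the shocks, it may still be unsettled, so could it learn to dislike the target too? It would have to link events separated by hours and by a change of place, after the acute stress response has largely subsided. We expect little of that beside the effect of five direct pairings.

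A day later, the memories have consolidated and our mouse meets the target without shock. Could this weaken the chamber memory before we measure it? A paired male may start to learn that his companion is safe, but extinguishing fear of the chamber ordinarily takes time in the chamber, and he has had none. When he returns there, two days after strong conditioning, that memory should be intact.

We might also ask whether equal memories give equal freezing, since females sometimes express fear more actively. That could shift their scores modestly, but freezing is the dominant response of both sexes to a shock context, and any offset should be small beside the effect of shock itself.

So we draw two different graphs. For interaction, paired males fall below the no-shock, shock-only and unpaired males, which sit close together, while paired females resemble their controls. For freezing, every shocked group is high and roughly equal, regardless of sex or company, and the no-shock groups are low. The sex-by-pairing effect appears in the social score alone.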